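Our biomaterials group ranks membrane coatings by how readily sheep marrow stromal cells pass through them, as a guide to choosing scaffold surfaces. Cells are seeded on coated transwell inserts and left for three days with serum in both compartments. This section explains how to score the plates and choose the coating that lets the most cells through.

Cells that cross a membrane can drop off it, so underside staining alone may favor the stickiest coating.

1. Save each lower well and count its floor cells and viable floating cells, because these also crossed.
2. Scale floor and underside counts separately, using mean cells per field × surface area ÷ field area, because the floor is much larger.
3. Rank coatings by underside, floor and floating cells combined, because equal underside counts can hide unequal losses.
4. Check division and viability on each coating, because both also change the totals.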